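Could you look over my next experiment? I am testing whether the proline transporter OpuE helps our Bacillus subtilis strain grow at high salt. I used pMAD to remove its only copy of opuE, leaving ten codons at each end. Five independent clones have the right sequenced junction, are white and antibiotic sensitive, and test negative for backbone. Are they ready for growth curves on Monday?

Run one more PCR first. Clones made with pMAD can acquire the target at another locus, unseen by your checks, and an expressed copy could hide a salt defect. Evidence is limited, but testing is cheap.

Put both primers inside the removed part of opuE, avoiding the retained codons and sequence shared with paralogs. The parent must give a band, water must stay blank, and every clone's DNA must amplify an unrelated locus. Use clones lacking the opuE band. Restreak the others, retest fresh DNA, and drop any that remain positive.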